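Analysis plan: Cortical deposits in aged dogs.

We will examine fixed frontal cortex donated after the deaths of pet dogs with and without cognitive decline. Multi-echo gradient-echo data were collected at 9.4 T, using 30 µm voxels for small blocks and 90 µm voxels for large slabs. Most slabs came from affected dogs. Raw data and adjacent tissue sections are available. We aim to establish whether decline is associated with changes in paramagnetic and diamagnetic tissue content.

All group comparisons will use 90 µm reconstructions. In fixed amyloid-model mouse cortex, moving from 30 to 90 µm raises the mean paramagnetic component (PCS) of DECOMPOSE-QSM while reducing diamagnetic magnitude (|DCS|). Because the balance shifts, taking a ratio would not rescue mixed resolutions, and affected dogs could falsely appear iron-rich. The mouse evidence is slim and may not transfer, so we will measure the effect in canine tissue.

After complex denoising and removal of noisy late echoes, each small block's k-space will be truncated to 45, 60 and 90 µm with its field of view preserved. Every version will undergo its own unwrapping, background removal, per-echo inversion and decomposition, using kernels of identical physical size. Resampling completed maps would conceal reconstruction bias.

Within matched gray matter, excluding vessels and artifacts, we will report net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) as functions of voxel size. These curves will establish the direction and size of any bias. Neither component identifies a substance, so interpretation will require amyloid and ferritin staining of adjacent sections.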